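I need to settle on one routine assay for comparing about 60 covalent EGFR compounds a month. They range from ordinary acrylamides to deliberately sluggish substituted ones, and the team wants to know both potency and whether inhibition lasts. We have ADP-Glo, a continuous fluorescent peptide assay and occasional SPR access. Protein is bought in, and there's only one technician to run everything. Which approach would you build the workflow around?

Build it around the continuous fluorescent peptide assay, which gives potency and time dependence from the same wells.

- Run 10 to 12 concentrations in duplicate in 384-well plates, starting with enzyme and reading for 60 to 120 minutes. Use the lowest enzyme concentration that gives linear controls, usually low nanomolar, and fix ATP across runs.
- Report kinact/KI, separating the two constants only when the rates saturate. Include afatinib or osimertinib, plus erlotinib as a reversible control.
- For sluggish compounds with little curvature, compare IC50s after 0, 30 and 120 minutes of preincubation to look for time dependence.
- Test persistence in one monthly batch by preincubating for an hour with enough compound for near-complete inhibition, diluting 100-fold into substrate with 1 mM ATP and following recovery. Include a control at the final compound concentration, since tight binders can look irreversible. A sluggish warhead may inhibit fully hours before bond formation is complete, so before calling those that recover reversible, retest after about 12 hours against an equally aged DMSO control. Recovery falling towards zero suggests slow inactivation.

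ADP-Glo is the fallback for fluorescent or quenching compounds, but each time point costs extra wells and handling. Save SPR for leads whose reversible binding needs explaining.

Before committing, check that your EGFR stays active through the longest incubation, then reserve one lot and freeze single-use aliquots.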